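An electrophysiologist would naturally assume that a channel giving no current three days after its mRNA enters a frog egg cell is silent. Yet I read that polycystin-2 gives currents after about a week, possibly because it reaches the surface slowly. I take from this that a timetable made for fast cases can turn "not yet" into "never".

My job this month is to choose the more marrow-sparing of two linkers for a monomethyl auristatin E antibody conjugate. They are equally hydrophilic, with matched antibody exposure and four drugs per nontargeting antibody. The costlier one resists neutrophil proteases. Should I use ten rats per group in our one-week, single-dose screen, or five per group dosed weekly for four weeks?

The one-week screen is my three-day recording, and injury from cleavage is my late current. Early marrow toxicity appears to depend mainly on hydrophobicity, which these linkers share, whereas protease susceptibility seems to do its damage cumulatively. Ten rats could give me a very precise tie, and I would pick the cheaper linker on a false negative.

Unlike the electrophysiologist, I can't rely on waiting alone, because the limited evidence concerns repeated exposure. I'll take the second design, giving vehicle or 10 mg/kg intravenously on days 1, 8, 15 and 22. I'll base the choice on neutrophils and reticulocytes just before the last dose and on day 29, backed by sternum and femur histology. If money runs short, interim necropsies go and all four doses stay.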